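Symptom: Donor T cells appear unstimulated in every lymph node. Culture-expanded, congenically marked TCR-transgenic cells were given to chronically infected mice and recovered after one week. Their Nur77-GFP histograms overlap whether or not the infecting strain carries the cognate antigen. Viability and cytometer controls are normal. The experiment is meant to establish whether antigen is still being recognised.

Likely explanation: The reporter may be giving a false negative. Under these conditions, overlapping GFP can conceal a roughly fivefold difference in the share of extensively divided cells. The mechanism is unknown, and the evidence is limited to one model, so test it in your own system.

Remedy: Let proliferation decide.

1. Stain expanded cells with CellTrace Violet immediately before injecting them into time-matched mice carrying the antigen-expressing or parental strain.
2. On day seven, process draining nodes, non-draining nodes and infected tissue separately.
3. Find donors by congenic marker, and define complete dilution using unlabelled host CD8 cells.
4. Calculate the percentage of donors fully diluted, then subtract the parental mean from the antigen mean for each node type. A positive difference across repeats indicates recognition, whatever GFP shows.

Checks: Dye-negative donors should accumulate in infected tissue only with antigen. Heavy dilution in parental mice points to bystander or culture-driven division. Equal dilution in draining and non-draining nodes does not mean the assay failed, since antigen may linger and divided cells recirculate.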